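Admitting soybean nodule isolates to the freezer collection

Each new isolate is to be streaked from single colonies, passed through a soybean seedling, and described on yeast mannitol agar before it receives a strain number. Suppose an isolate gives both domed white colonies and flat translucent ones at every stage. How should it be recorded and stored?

1. Mark it as a suspected mixture. Two distinct bacteria can pass together through streaking and nodules, so recurrence does not establish dimorphism.
2. Select a dilute concentration of buffered sodium deoxycholate that spares both types, because killing one gives false purity.
3. Restreak part of one colony to show what ordinary handling yields.
4. Vortex the remainder at maximum speed for five minutes, half with deoxycholate and half without. The treatment has separated partners that streaking could not, but the need for detergent is untested.
5. Dilution-plate and incubate for at least a week so that slow growers appear. If a type vanishes only with detergent, repeat with less.
6. Replate several colonies per type and run BOX-PCR to test inheritance and genetic identity. Stable types with matching fingerprints suggest variants of one strain.
7. Record "purity unresolved" if colonies still yield both types, because dispersal may have failed.
8. When types breed true and reproducibly differ in fingerprint, identify, number and freeze them separately, and redo earlier measurements.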